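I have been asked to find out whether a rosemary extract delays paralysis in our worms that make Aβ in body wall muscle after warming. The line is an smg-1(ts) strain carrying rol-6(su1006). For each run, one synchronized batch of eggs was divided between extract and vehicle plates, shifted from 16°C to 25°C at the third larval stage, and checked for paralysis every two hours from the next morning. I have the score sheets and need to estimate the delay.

The rol-6 marker makes me pause, because Rollers paralyze later in this assay than worms carrying the same construct with intestinal GFP. That can pass for protection when a Roller is judged against a GFP strain. My extract and vehicle worms came from one batch of eggs, though, so both groups have the same marker and it cannot explain a gap between them. I can compare them directly. I will plot the fraction not paralyzed, read each time to 50% paralysis, and subtract vehicle from extract within each run.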